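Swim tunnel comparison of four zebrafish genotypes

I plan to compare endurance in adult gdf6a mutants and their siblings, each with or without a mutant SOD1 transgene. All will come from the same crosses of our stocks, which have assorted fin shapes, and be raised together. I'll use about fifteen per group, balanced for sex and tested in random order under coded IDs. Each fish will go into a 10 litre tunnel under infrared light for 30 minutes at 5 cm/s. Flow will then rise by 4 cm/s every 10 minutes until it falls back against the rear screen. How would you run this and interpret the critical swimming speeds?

A stepped flow test finds the speed at which a fish can no longer sustain enough thrust to hold position. That depends on muscle, nerves and oxygen supply, and also on size and fins, since long-finned zebrafish generally swim more slowly.

For your assorted fins to mimic a genotype effect, they would have to be concentrated in particular groups. Your fish come from the same crosses and are raised together, so, barring close linkage, fin variants should fall across all four genotypes and mainly add scatter. A photograph of each fish will give you fin type and standard length, letting you balance the groups and confirm that they have comparable builds.

I would run it as planned, at a constant 28°C or so, in well-aerated water, after a day without food. Define fatigue in advance, for example as five seconds against the screen. Critical speed is the last completed speed plus 4 cm/s multiplied by the fraction of the final ten minutes completed. Report it in both cm/s and body lengths per second.

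Fit gdf6a genotype, transgene and their interaction, including sex, length and fin type. A lower critical speed then indicates poorer sustained swimming in that genotype. If mutants carrying the transgene fall further than the two separate effects predict, that supports gdf6a loss worsening the SOD1 phenotype, although fifteen per group will only reveal a fairly large interaction.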